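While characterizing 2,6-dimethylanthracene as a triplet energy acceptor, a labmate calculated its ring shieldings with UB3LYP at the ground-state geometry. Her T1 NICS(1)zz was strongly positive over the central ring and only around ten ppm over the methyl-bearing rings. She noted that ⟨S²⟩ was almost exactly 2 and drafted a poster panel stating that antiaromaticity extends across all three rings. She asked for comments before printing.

The outer-ring value of around ten ppm is no bigger than the error expected from this functional. Relative to full π-space CASSCF, UB3LYP adds something like 10–30 ppm in small acene triplets, and it does so even with an excellent ⟨S²⟩. Her central assignment should survive, but the flanking rings may be nonaromatic.

She should repeat the calculation at the same geometry with state-optimized CASSCF-GIAO/6-311G(d), activating the core's fourteen π electrons and fourteen π orbitals. After confirming T1 by symmetry and main configurations, she should read off the orbital −σzz at 1 Å above each center. A result within a few ppm of zero indicates a nonaromatic ring, especially if isotropic NICS(0) and NICS(1) are also small. This also checks whether the bias, known mainly from unsubstituted acenes, holds for her derivative.

If the deadline prevents that, she can rerun her original input with UHF, which tends to understate antiaromaticity. Should the outer rings turn modestly negative, the poster should display both values and call them probably nonaromatic. Her claim stands only if both methods support it.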